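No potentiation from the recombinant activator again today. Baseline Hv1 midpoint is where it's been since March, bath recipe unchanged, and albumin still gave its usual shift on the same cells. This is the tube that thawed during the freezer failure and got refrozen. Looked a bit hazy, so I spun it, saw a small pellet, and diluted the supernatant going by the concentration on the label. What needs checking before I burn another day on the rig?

Check how much protein is left in that supernatant. Haze and a pellet after thawing suggest aggregation, so you probably dosed well below the label. The steady baseline and albumin response largely clear the rig.

Measure A280 against storage buffer, with a look at 320 nm for scatter, or use a Bradford. Run equivalent amounts of supernatant and pellet on a gel if you kept both. If the concentration is low, correct the dose. If it's near the label, suspect inactive protein or soluble aggregates, the latter visible by size exclusion or DLS.

Ideally, go back with an aliquot that escaped the thaw, or a fresh prep. Apply old, then fresh at the same measured concentration, then albumin. If only the old tube fails, bin it, and snap freeze its replacement in single-use aliquots.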